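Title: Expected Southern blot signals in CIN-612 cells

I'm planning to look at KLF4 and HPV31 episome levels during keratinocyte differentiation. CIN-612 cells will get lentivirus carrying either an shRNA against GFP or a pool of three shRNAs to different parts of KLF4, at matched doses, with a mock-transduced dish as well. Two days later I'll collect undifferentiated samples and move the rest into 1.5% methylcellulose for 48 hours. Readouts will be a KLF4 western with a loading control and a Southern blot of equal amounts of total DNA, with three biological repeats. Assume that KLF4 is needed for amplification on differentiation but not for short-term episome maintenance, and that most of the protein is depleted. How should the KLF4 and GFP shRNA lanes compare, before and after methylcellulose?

Let's start with what we load. Equal total DNA means that the episomal bands roughly report viral copies per cell. Before methylcellulose, we are looking at maintenance, which we assume does not need KLF4. Afterwards, we are looking at maintenance plus amplification, and only that extra part should depend on the knockdown.

Could one of the three hairpins silence another gene and alter amplification? It could, and the GFP hairpin would not control for that, since it only covers transduction and hairpin expression. But to overturn our prediction, the unintended effect would have to restore amplification despite the loss of a required factor, or substantially disturb maintenance within two days. Neither is likely, and pooling at a matched total dose tends to dilute each hairpin's individual side effects. Single hairpins or a rescue would strengthen a later claim of specificity, but the expected pattern is unchanged.

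We might also wonder whether leftover KLF4 could support amplification. With most of the protein gone, residual protein or a few untransduced cells should allow only a partial rise.

So we expect similar episomal signals in the undifferentiated KLF4 shRNA, GFP shRNA and mock lanes. After 48 hours in methylcellulose, the GFP and mock signals should rise, by roughly a few fold, while the KLF4 shRNA signal stays near its starting level or rises only slightly. The differentiated KLF4 lane should therefore be clearly weaker than the differentiated GFP lane, with its episomal bands still present.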